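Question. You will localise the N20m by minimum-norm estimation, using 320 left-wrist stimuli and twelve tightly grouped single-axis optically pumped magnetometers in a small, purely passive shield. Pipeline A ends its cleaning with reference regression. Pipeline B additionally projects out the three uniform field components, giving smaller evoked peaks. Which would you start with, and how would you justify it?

Model answer. The pipelines differ by a step that attenuates signal and noise together. Peak size cannot rank such alternatives, because it gives only the numerator of the signal-to-noise ratio (SNR).

Here the numerator roughly halves under B, since a brain field is partly uniform over a small area. The denominator can fall considerably more, since strong uniform interference may persist after regression. Choosing A for its larger peaks therefore risks lower SNR and a displaced source.

I would begin with B, first-order homogeneous field correction, and justify it by comparing SNR. Having excluded bad channels, I would project both data and lead field and reduce the rank by three. On identical trials, I would divide each pipeline's absolute baseline-corrected peak, averaged over 3 ms, by the standard deviation from −200 to −100 ms. B stays if it wins across participants and localises near the central sulcus.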